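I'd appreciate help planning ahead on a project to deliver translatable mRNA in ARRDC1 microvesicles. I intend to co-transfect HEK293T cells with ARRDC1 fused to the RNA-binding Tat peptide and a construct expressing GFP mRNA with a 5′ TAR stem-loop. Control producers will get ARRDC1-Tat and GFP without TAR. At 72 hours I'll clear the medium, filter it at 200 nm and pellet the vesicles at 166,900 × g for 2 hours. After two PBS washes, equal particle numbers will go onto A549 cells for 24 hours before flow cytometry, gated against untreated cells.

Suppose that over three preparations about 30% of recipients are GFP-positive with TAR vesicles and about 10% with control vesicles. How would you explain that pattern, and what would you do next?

Your producers make GFP protein as well as mRNA, so vesicles can deliver fluorescence without any translation in A549 cells. Transfection complexes can also survive filtration and pellet with them. Together with passively packaged mRNA, these could readily explain the control's 10%.

Would that background be equal in the TAR preparation? Not necessarily, because the GFP constructs differ and matching particle numbers does not match cargo. Near a gate, roughly twofold more fluorescence could turn 10% into 30%. However, a 5′ hairpin tends to reduce translation, and the RNA-binding Tat peptide lacks the activation domain needed to boost transcription. Extra protein in the TAR arm is therefore the less likely explanation, and plasmid carryover should be similar in both.

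I would provisionally read this as TAR-enhanced mRNA delivery above a passive background, without equating threefold more positive cells with threefold more delivery. Next, measure GFP protein and mRNA in producers and vesicles, using nuclease protection and no-RT controls. Then pretreat recipients with GFP siRNA or, for a shorter assay, cycloheximide. If the TAR advantage reflects new translation, both should remove it, whereas transferred protein will persist. An early signal that survives actinomycin D would then distinguish delivered mRNA from plasmid expression.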